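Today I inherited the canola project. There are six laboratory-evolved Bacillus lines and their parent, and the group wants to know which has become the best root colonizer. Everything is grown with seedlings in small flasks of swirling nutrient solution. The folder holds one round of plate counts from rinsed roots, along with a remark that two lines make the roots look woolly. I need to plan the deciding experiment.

My first thought was to rinse the wool off as carryover. But it may be the biofilm itself, and most of a thick biofilm can shear away during handling. The existing counts tell me what survived rinsing. More rinses would penalize those two lines further, and sonication can't bring back cells I've poured away. Loose pieces may even help found new biofilms, so I should test whether each line can reach another root.

I'll colonize two sets of at least six matched seedlings per line, parent included, for 48 hours, with extras for photographs. Every plant gets two slow dips in fresh medium, whatever is still hanging on. I'll photograph the extras in the liquid and again after dipping.

Set one gets harvested immediately. Each intact plant from set two goes into fresh medium beside a sterile seedling, with their identities recorded and no added bacteria. After 48 hours at about 90 rpm, I'll dip and harvest the newcomer.

I'll measure each harvested root and vortex it with glass sand in 1 mL of saline for five minutes. Before plating dilutions, I'll look under the microscope for surviving clumps and chains, since both depress colony-forming units (CFU).

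CFU/mm = colonies × dilution factor × suspension volume ÷ (plated volume × root length in mm).

Then I'll rank mean log CFU/mm for each assay. Agreement settles the choice. If they disagree and the photographs show much of the wool vanishing, I'll treat direct counts as floors and lean on the newcomers' counts. Those blend donor load, dispersal, attachment and growth, and suffer rinsing losses too. If labeling is possible, I'll compete each finalist one-to-one against the parent.

The evidence for this comes from derivatives of one strain selected for moving between roots, and it offers no correction factor. I'll rely on my own images and make no claims about soil or plant growth without pots.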